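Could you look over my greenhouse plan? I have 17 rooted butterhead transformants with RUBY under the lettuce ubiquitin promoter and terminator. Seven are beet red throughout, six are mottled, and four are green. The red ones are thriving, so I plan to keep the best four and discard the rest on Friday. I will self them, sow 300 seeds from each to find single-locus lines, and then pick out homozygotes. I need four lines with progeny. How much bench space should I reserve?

Please keep the other plants, and sow wild-type lettuce today. Uniformly red plants with your cassette can thrive and make yellow pollen, yet set only about 0–50 selfed seeds. They appear to be male sterile but can set seed with normal pollen. Here is what I would do.

1. Retain all seven red plants and the six mottled ones. You want at least twice the lines you need, and mottled plants usually set seed and can produce fully red offspring.

2. Repeat the wild-type sowing every week or two, so that donors are in bloom throughout flowering.

3. Start crossing with the very first flowers. This matters most. Wipe fresh wild-type pollen onto the red plants' stigmas, tag those heads, and collect them about two weeks later. Leave the rest to self and store that seed separately.

4. Reserve benches only after counting filled seed. Even with crossing, expect tens of offspring per line.

5. Score each family separately. For k unlinked insertions, the pigmented fraction should be 1 − (1/2)^k from crosses and 1 − (1/4)^k from selfing. About 40–50 crossed seedlings will distinguish one locus, at 50%, from two, at 75%. Include pink seedlings as carriers, list mottled ones separately as probable silencing, and genotype the greens if there are too many.

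6. Call a plant homozygous only after testing its offspring. With one harmless insertion, the chance that n red selfed offspring include no homozygote is (2/3)^n, about 4% for eight. You may never recover one with this cassette, so be ready to maintain hemizygotes by crossing.

If color is only a marker for you, switch to the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, which gives pink, usually fertile plants. Avoid 35S, as lettuce often silences it. My yield estimate rests on little evidence, so let your own tagged and untagged heads refine it.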